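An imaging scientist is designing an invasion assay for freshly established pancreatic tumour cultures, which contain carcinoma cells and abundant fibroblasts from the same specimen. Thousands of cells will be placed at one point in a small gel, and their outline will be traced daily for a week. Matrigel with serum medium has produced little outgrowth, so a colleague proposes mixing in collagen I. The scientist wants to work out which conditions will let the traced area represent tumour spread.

Approximately, observed area = area reached by growth and invasion × s², where s is the fraction of its original width that the gel retains. Area therefore tracks spread only while s stays near one.

Collagen lets clustered fibroblasts pull s down, potentially destroying the gel in about five days. Halving the width quarters the area.

So choose the matrix for stability, using pure 4 mg/mL Matrigel. Invasion must then come from the feed: complete endothelial growth medium mixed 1:1 with fibroblast-conditioned medium. Pancreatic use is unvalidated, so check gel width in untreated wells throughout.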